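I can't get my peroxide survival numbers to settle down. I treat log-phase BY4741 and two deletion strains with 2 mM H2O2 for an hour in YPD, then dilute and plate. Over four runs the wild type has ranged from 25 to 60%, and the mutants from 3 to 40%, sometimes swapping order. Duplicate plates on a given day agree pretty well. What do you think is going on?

My best bet is that the effective dose per cell varies between runs. Yeast consume peroxide quickly, so modest differences in density change the exposure, and sensitivity also shifts with growth history. Your agreeing duplicates point to something upstream of plating.

Grow every strain for at least three or four doublings from the overnight, since leftover stationary cells are very resistant, and treat at the same OD, say 0.4. Stagger the inocula so slow mutants arrive there too. Mismatched cultures could easily explain the order swapping.

Next I'd suspect the peroxide and medium. Dilute fresh from refrigerated 30% stock each day, and check it at 240 nm, where 10 mM reads about 0.44 in a 1 cm quartz cuvette. YPD also consumes peroxide variably, so use one batch. Finally, keep shaking and timing identical, and stop exposure with catalase or an immediate hundredfold dilution.

To find the culprit, treat one wild-type culture adjusted to OD 0.2, 0.4 and 0.8, using both old and new peroxide. A density trend implicates dose per cell, while a gap between bottles implicates the stock. Calculate survival against time zero, because untreated cells keep growing during the hour.

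If it still wanders, treat washed cells in phosphate buffer at 0.5, 1, 2 and 4 mM, and compare mutants with the same day's wild type. If either mutant might be osmotically fragile (a cell wall or trehalose synthesis defect, say), water or buffer alone could kill some cells. Check first by comparing counts from your diluent, YPD and 1 M sorbitol after your longest handling time, both before and after peroxide, since unequal losses won't cancel.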